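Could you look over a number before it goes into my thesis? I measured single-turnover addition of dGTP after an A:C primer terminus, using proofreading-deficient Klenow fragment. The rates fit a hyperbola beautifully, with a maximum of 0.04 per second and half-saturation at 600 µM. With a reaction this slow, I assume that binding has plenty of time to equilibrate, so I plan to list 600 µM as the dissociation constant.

List it as Km for now. Despite rapid equilibration, half-saturation can lie roughly four to over ten times above the net Kd, perhaps because another dGTP binds loosely and accelerates chemistry. Support for this is limited to one enzyme and mispair, so check yours.

1. Attach a closure-sensitive fluorophore that preserves activity and fidelity.
2. Obtain the net Kd by equilibrium titration on a dideoxy primer, beginning at low micromolar dGTP.
3. Run stopped-flow with both blocked and extendable primers to expose dideoxy artifacts.
4. Fit everything globally with your product curves, testing second-nucleotide activation if the disagreement remains.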